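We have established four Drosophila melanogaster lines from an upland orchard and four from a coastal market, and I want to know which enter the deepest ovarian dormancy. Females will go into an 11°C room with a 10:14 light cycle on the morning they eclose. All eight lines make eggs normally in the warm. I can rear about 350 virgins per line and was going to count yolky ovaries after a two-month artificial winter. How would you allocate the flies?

Spread them across the winter, because by two months the deepest arrest may be long over. Under these conditions yolk typically shows up in around half of females within a fortnight, becomes least common at about 21 days, and is back in around half by days 42–63 without any warming. A line that arrests deeply but resumes early could look barely dormant at your endpoint.

For each line, dissect four separate vials of ten on each of days 0, 7, 14, 21, 28, 42 and 63. That takes 280 females. Use the remainder for losses, a one-week 25°C control, and a group rewarmed on day 21 to confirm reversibility.

One chamber at stage 8 or later makes a female yolky. Log the leading stage and degenerating chambers as well.

Report how low each line falls, when it gets there and how far it rebounds, allowing at least 15 points of uncertainty either way for values near 50%. Wild lines may depart from the expected schedule, so let their own curves identify the window.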